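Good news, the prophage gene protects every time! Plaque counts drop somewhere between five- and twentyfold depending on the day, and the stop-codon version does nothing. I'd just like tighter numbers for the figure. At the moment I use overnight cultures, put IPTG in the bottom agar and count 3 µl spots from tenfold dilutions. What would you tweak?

The biggest gain will come from counting more plaques. A 3 µl spot holds perhaps 3 to 30, and a count of ten carries about 30% sampling error, which could explain much of your spread.

- Use spots to find the dilution, then plate 100 µl of phage on whole plates in duplicate, aiming for 50 to 200 plaques. Each strain will need its own dilution.
- Dilute overnights 1:100 and grow to a fixed OD600, around 0.5, so the cells start in the same state.
- Add your usual IPTG concentration to the culture 30 to 60 minutes before plating, and to both agar layers, so induction doesn't depend on diffusion. Check once that the lawns still grow well.
- Use one phage stock throughout and one dilution series for both strains each day, keeping agar volume and incubation time fixed.

Run three to five independent cultures on separate days, each paired with the stop-codon control. Plot each day's efficiency of plating on a log axis, with the geometric mean and its confidence interval. If whole plates are impractical, run triplicate 10 µl drops of threefold dilutions down a tilted plate. Photograph the plaques as well, since any size difference belongs in the figure.

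I'd also measure phage multiplication in liquid. It may be more reproducible, and can show stronger protection because plaques still form when yield falls. Infect both induced strains at an MOI of 0.001, sample before the control's titer plateaus (try two to three hours), and titer the supernatants on the stop-codon strain. Plot final over input titer beside the plating results.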